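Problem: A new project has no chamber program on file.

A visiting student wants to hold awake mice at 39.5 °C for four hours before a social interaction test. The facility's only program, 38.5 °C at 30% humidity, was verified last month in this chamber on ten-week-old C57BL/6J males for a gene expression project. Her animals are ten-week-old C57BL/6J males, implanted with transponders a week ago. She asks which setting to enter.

How far a mouse settles above chamber temperature depends on its strain, and can vary by about 5 °C. C58/J, for instance, reaches 39.5 °C at only 33.5 °C, which is why an unfamiliar strain is worked up from several degrees below the usual value.

Here the mice are C57BL/6J, and their age, sex, chamber and humidity also match the verified program. Enter 38.5 °C and proceed normally. Keep up routine temperature readings, easing the heat if an animal approaches 40 °C and removing and cooling any that is distressed or reaches 40.5 °C.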